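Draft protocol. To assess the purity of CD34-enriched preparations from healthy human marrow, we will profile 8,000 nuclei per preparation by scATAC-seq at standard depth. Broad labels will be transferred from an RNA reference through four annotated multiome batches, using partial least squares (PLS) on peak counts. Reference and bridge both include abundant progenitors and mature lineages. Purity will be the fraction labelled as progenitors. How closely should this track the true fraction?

Comments. One might fear that mature contaminants would have no matching label, but the reference and bridge both cover them.

The weaker point is that the estimate counts individual decisions, each made from a mostly empty profile. When the features detected vary by chance between individuals, some land in the wrong class, and those mistakes need not cancel in a total.

Here, peak profiles will send some progenitors into mature classes and some mature cells the other way. In a nearly pure preparation there are many more progenitors to lose, so purity is likely to read low, and a good preparation could be rejected.

Gene activity scores tend to misclassify fewer marrow cells than peaks, even with a bridge available. Combining fragments by gene probably removes more noise than useful enhancer signal. The benefit for enriched samples needs measuring, so amend the protocol as follows.

1. Count fragments over each gene body plus 2 kb upstream, with matching definitions and normalization in bridge and query.
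2. Code the K reference labels as +1 and −1, and fit PLS on normalized RNA, starting at K components and tuning by cross-validation.
3. Predict and rescale the bridge scores, keep them continuous, and fit a second PLS model that predicts them from gene activity.
4. Apply this to the query, rescale, and take each cell's top label.
5. Using common label categories, let each batch predict the other three from ATAC alone. Compare gene activity with peaks by mean per-type error before setting a purity threshold.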